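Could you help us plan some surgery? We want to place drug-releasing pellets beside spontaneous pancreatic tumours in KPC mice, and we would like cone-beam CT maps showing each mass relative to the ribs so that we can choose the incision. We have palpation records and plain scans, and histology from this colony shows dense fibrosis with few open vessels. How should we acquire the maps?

The usual approach is to inject intravenous contrast and scan promptly, but iohexol clears without enhancing these tumours. Poor perfusion still permits slow accumulation, however. Give the liver agent Fenestra LC intravenously at the supplier's dose, and acquire your maps about 24 hours later. Expect a patchy mass, in places as bright as liver, that can remain detectable for at least six days. Separate it from liver and spleen by shape and position, and map its dim parts too. The evidence is limited and qualitative, so first confirm enhancement in a few tumours located by ultrasound.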